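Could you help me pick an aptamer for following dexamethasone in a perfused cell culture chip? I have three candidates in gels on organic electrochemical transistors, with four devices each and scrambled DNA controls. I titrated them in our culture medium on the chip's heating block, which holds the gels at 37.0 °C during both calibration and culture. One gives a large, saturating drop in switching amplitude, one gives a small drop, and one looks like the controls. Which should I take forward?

Most people would fit the titrations and take the strongest reproducible responder, and that is right here. Extra temperatures matter when a sensor will operate away from its screening temperature, because altered refolding can apparently erase or reverse the signal despite continued binding. Your block holds the gels at 37.0 °C throughout, so you have already tested your operating condition. Subtract each device's blank amplitude, fit the signed change to R = Rmax·c/(KD + c) against free concentration c, and take the first candidate, provided its curve covers your dosing range.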